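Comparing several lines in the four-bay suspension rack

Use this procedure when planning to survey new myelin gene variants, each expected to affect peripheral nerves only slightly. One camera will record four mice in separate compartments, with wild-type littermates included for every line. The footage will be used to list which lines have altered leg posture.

1. Allow six ethically approved minutes per run, removing distressed mice. Closure tends to take minutes in L-MPZ heterozygotes, so short runs could overlook similar lines.
2. Measure between-leg angles at 1–2 and 4–5 minutes against littermate groups, prioritizing the later window, where that model differs.
3. Also assess the opening half minute, since neither this timing nor the longer run's advantage is established here.
4. Follow late narrowing with conduction and rotarod testing. Deficits back the probable motor explanation, though passive hanging stays possible.
5. Classify no line as posturally normal before viewing its late footage.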